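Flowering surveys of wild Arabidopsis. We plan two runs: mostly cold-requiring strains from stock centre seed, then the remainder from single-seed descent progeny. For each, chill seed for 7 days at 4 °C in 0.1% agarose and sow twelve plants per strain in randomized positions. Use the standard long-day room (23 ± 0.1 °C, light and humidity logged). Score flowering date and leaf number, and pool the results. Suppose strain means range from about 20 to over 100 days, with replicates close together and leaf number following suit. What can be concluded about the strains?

The strains differ genetically in flowering time, and by a large amount, ranging from rapid cyclers to very late types under long days at 23 °C.

Seed source and run are partly confounded with strain type, so could pooling have created the spread? Maternal effects and differences between runs in the same tightly controlled room would typically shift flowering by days, whereas the means span more than 80 days. Chilling also evens out germination, removing much of the influence of seed history. A batch offset might reorder strains with similar means, but it could not produce a fivefold range.

Close agreement among twelve randomized replicates shows that position and plant-to-plant variation contribute little. The matching leaf numbers show that late strains really remain vegetative for more of their development, and are not simply slow to germinate or grow.

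Seven days of seed chilling falls well short of the weeks needed for full vernalization, so cold-requiring strains are expected at the late end. The pooled means are suitable for classifying strains as early or late and choosing parents for mapping.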